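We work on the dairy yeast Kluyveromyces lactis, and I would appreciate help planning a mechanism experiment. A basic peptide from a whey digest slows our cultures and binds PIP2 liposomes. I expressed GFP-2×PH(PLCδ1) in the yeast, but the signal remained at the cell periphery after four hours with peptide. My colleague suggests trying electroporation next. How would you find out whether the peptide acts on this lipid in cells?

Before electroporating, give the cells less PIP2 to spare. At normal levels, your reporter may outcompete even a biologically active peptide.

Express inducible myristoylated PI3K p110α, tuning it until peripheral labeling is intermediate. Compare active and kinase-dead strains, each with and without peptide. Sequestration predicts a greater loss of labeled cells with active enzyme. Then test whether soluble p110α increases growth inhibition by the peptide in reporter-free cells.

This approach comes from neomycin in Saccharomyces, so verify that the soluble enzyme alone is harmless in your yeast.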